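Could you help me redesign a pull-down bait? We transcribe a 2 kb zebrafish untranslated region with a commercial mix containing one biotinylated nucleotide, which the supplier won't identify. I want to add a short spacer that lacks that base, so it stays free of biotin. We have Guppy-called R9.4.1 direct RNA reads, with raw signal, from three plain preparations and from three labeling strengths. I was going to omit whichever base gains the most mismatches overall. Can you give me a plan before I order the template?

Hold the order until you have identified the base from individual sites. In this system, biotin on cytidine can raise overall mismatches mainly at uridine, which Guppy already reads worst. You could end up with a U-free spacer full of labeled C. Subtracting the plain samples' overall rates won't protect you, because the added errors themselves land on U.

1. Align every library to the bait. For each position, divide mismatches by the sum of matches and mismatches.
2. Compare your three plain preparations. Use their disagreement to decide how much coverage a site needs and how large a change exceeds noise.
3. From each site's rate in the most heavily labeled sample, subtract the average plain rate at that same site. This matters most, since it separates sites that changed from sites that always read badly.
4. Sort by that difference, and count A, C, G and U in the highest and lowest 5%, roughly 100 positions apiece.
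5. Choose the base that is overrepresented at the high end compared with both the low end and the entire bait.
6. Repeat with tighter and looser cutoffs, where the enrichment should persist. Then rank one plain preparation against another, where it should vanish.
7. Seek support from indels that climb with labeling strength and from dwell times in five-base windows centered on your candidate. Biotinylated C can lengthen dwell by roughly half, so look at the size of the shift instead of its P-value.

If these agree, leave that base out of the spacer's RNA sequence. Keep the overall mismatch curves as evidence of dose response only.

This procedure has had little validation across templates, and it suggests only the parent base. Before paying for the redesign, consider transcribing your current bait with a known biotinylated nucleotide and confirming that you recover the right answer.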